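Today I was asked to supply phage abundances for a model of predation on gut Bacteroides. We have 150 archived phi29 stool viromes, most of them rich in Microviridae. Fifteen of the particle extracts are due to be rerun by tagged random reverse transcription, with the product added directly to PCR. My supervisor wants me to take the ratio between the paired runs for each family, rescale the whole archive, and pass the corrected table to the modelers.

Single-stranded DNA phages can fill these tagged libraries as thoroughly as they fill phi29 libraries, even with no second-strand step. My Microviridae correction could therefore come out near one however inflated the archive is, and the model would inherit the error.

The suspected reason is that reverse transcriptase copies their genomes and surplus primer provides the other tag in PCR. I will get the bench sheet and calculate the maximum carryover as reverse transcription primer concentration × transfer volume ÷ PCR volume. A few tenths of a micromolar would be a working amount.

What I need is an independent reference. I will request libraries from those fifteen extracts that accept single-stranded DNA and involve no preamplification, since ordinary unamplified libraries would undercount it. For each donor, I will divide each family's reference share by its phi29 share, and rescale the archive only if those factors are reasonably stable.

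Evidence for a shared bias is thin and labs disagree, so I will check each preparation with known single- and double-stranded spikes. Until then, I will label the table as amplified read shares.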